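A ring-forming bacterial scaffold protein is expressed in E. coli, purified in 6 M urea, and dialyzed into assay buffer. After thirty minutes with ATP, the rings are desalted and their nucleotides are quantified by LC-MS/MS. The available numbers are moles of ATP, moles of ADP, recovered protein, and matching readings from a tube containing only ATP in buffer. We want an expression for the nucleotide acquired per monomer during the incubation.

First extract the same batch of protein without adding ATP, both directly after purification and after a matched incubation. Tracing the sources of the signal shows why.

For either nucleotide, let r be the moles contributed by reagents and c the moles of free nucleotide that escape separation. Let b be the amount per monomer retained from E. coli, and g the amount gained per monomer. Urea and dialysis do not guarantee that b is zero. With m₁ and m₂ moles of recovered monomer, the four incubations give:

- Protein with ATP gives W = r + c + m₁(b + g).
- ATP alone gives X = r + c.
- Protein alone gives Y = r + m₂b.
- Buffer gives Z = r.

The familiar subtraction yields (W − X)/m₁ = b + g, which is total occupancy. No amount of replication separates those two terms. The other pair supplies b = (Y − Z)/m₂, and therefore:

g = (W − X)/m₁ − (Y − Z)/m₂.

The relative error from ignoring b is b/g, so even traces matter when the gain is small. How widely proteins retain nucleotide is poorly established, so determine b for each batch.

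To obtain the terms, desalt all four incubations identically, assay recovered protein, and extract in 80% methanol with labeled internal standards. Use a verified nucleotide-free calibration matrix, or b disappears into the intercept. Precede Y and Z with solvent injections, and separate the nucleotides chromatographically so that fragmented ATP is not counted as ADP.

State total, baseline, and gain, accepting g only beyond replicate uncertainty. Dissociation makes the occupancies lower bounds. Exchange leaves g unchanged, so if b is large, supply ATP with a label distinct from the standards.

The same accounting applies to ADP formation rates, v, measured in unseparated aliquots from time zero onward. Turnover = (v of the complete reaction − v of ATP alone − v of protein alone)/monomer concentration. Using slopes keeps pre-existing ADP from counting as product.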